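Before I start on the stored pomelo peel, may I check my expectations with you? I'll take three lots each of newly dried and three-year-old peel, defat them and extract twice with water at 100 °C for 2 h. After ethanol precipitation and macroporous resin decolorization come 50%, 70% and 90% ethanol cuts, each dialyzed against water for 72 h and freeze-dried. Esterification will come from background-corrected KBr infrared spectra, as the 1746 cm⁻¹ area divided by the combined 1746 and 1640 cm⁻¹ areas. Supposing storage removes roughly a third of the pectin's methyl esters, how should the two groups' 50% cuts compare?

The stored peel's 50% cut should show clearly lower esterification, with a weaker 1746 cm⁻¹ band relative to 1640 cm⁻¹. As a rough illustration, if newly dried peel gives 70%, I'd expect the stored peel to give about 45–50%.

Removing a methyl ester leaves a carboxyl group, which should be largely in its salt form after water extraction and dialysis. Area therefore moves from the ester carbonyl band to the carboxylate band. Partly de-esterified pectin still precipitates well in 50% ethanol, so that cut should carry the change.

Does it matter that you have no standard curve? The two bands needn't absorb equally per group, so your ratio may sit somewhat above or below the true degree of esterification. But both groups share that response, and the ratio still falls as esters are lost. Even if one band absorbed 30% more strongly than the other, a true gap of 23 points would still read as roughly 22–24. A loss this large should stand out against ordinary variation among your three lots.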